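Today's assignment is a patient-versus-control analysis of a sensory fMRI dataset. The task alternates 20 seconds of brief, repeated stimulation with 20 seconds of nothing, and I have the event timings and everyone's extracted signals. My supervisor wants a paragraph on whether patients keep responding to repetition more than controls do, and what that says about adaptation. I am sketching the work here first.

Most people would start by subtracting the early response from the late one, and that was my instinct too. But every event trails an undershoot, and those stack up beneath the plateau while hardly touching the onset. If patients simply have smaller undershoots, I could report an adaptation deficit that isn't there. I therefore need the rest periods as well.

First, I'll rescale to percent change from the mean of the four seconds before each block, making sure the previous response has settled by then.

Second, I'll get three averages per person: transient (4–6 s from onset), sustained (12–20 s), and offset (26–30 s). I'll check their placement with everyone pooled. I won't use 8–12 s as early, because undershoot may have crept in.

Third, I'll test patients against controls on those three and on sustained minus transient.

The fourth step matters most. If offsets might differ, I'll redo the sustained comparison in subsets with matching offset amplitudes, backed by `sustained ~ group + transient + offset`. Either adjustment could strip out a true effect that shares its origin with the undershoot.

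Fifth, I'll simulate a system that never adapts. Each event will be 1 for one second, then −0.20 for three seconds, convolved with a single-gamma filter peaking at 5 s and then our stimulus train. I'll tune only the negative level to resemble each group's offset and see whether the plateaus separate. The parameters aren't unique, so that only shows plausibility. Our actual timing matters because short blocks and rests can nearly erase the effect.

For the write-up, differing transients raise the possibility of differing gain. A higher plateau with a shallower offset cannot establish altered adaptation. A gap persisting with similar transients and offsets, judged by confidence intervals, supports it, though both causes may contribute. I'll mention that evidence for this approach is slim, that unequal undershoots don't always yield unequal plateaus, and that undershoots can be neural or vascular. A positive offset would need some other explanation.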